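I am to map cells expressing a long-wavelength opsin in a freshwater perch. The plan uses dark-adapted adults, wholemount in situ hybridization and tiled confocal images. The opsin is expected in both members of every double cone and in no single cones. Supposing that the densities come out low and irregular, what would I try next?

My first impulse would be to image more fields. But everything I count has to stay attached through a procedure designed to open up tissue. Treatments of that sort seldom confine themselves to their target, and whatever they remove looks as if it had never been there. Ribosome work has this problem: EDTA separates the two subunits, but also releases some of their own proteins, which then appear unassociated.

For me, the rough step is hybridization and the vulnerable parts are the cones on the retina's outer face. Losing them in patches would give me false troughs and perhaps a displaced peak. Extra fields would only describe the holes more precisely.

Hybridized damselfish retinas can undercount cones, apparently because processing removes them. I can only suspect that in perch, so my next attempt would split each pair of oriented eyes. One gets hybridized, to establish which cones are positive in undamaged areas across the retina. The other is only fixed, and I count its double cones by shape at about 200 systematic random sites. If both members really express the opsin, cell density is twice pair density. I would compare the labelled counts with that figure, region by region, to measure any shortfall, and report the unhybridized map.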